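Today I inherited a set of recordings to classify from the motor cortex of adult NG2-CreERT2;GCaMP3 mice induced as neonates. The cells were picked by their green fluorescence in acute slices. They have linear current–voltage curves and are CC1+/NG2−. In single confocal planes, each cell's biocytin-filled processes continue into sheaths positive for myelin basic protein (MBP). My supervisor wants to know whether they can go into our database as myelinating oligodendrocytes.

What would make me hesitate? Native GCaMP3 dims with maturation, so picking green cells favors differentiating oligodendrocytes, which already have linear curves and CC1+/NG2− staining. That causes mislabeling when those features are the only evidence of stage. Here, though, each filled cell has been traced into MBP+ sheaths. The tracing was done in single planes, so I am not looking at neighboring myelin superimposed in a projection. These cells make myelin, however they were found. I will enter them as myelinating oligodendrocytes and attach the images to their records.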